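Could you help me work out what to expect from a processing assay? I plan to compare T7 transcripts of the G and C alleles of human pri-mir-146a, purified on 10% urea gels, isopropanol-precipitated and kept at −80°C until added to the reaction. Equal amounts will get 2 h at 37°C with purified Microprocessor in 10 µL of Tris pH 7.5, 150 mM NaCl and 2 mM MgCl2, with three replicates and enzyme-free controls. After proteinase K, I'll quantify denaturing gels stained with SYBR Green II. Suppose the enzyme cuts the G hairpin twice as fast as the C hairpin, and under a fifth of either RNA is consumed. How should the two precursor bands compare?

Let's begin with what the gel reports. SYBR Green II fluorescence follows the mass of RNA in a band, with some dependence on sequence and structure. Our two released precursors are essentially the same length and differ at one base, so they should stain almost equally per molecule. Could anything else sit at that position? Breakdown products already in the transcripts would show in the enzyme-free lanes, and we can distinguish flanking or miscut fragments by size. If the enzyme had no preference, we would expect two matching bands.

The remaining way to get unequal bands is for the preparations to differ in how much RNA is cleavable. They have been through urea and precipitation without a refolding step, so some molecules could be misfolded or dimerised. How big would that effect need to be? To erase a twofold difference, the cleavable fraction of G would have to be half that of C. But a pri-miRNA hairpin is a local, strongly favoured fold that forms quickly, and we have two hours at 37°C in salt and magnesium. These nearly identical RNAs are also handled alike, so any trapped fraction should be similar and largely cancel. A large imbalance is unlikely.

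Next we ask whether substrate depletion compresses the ratio. If G reaches 20% conversion with first-order kinetics, C at half the rate reaches about 10.6%, giving a ratio of about 1.9. At lower conversion, we get even closer to 2.

So we should expect the G precursor band, at roughly 60 nucleotides, to be about twice as intense as the C band at the same position, with neither present in the enzyme-free lanes. The uncut primary transcript bands will look much alike, with at least 80% remaining in each, so the released precursor is the right band to quantify.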